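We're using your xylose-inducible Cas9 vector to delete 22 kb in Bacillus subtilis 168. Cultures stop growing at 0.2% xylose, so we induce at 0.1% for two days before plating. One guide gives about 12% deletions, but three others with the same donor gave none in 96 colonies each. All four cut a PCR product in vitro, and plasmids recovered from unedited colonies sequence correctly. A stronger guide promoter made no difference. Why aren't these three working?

Most likely, 0.1% xylose gives enough Cas9 for your best guide but too little for weaker ones, whose occasional breaks can be repaired from an intact sister chromosome. The arrest at 0.2% reflects continuous expression, and cells may survive several times that dose briefly.

Grow uninduced to mid-log, wash, pulse with 1% xylose for about one generation, then plate without xylose. Keep plasmid selection and omit glucose, which represses induction. The best pulse for B. subtilis is uncertain, so also try 0.5% and a two hour exposure, comparing survival and deletion frequency with uninduced and 0.1% cultures. Zero in 96 only puts a guide below about 3%, so screen about 300 colonies in PCR pools to catch 1%.

Alongside, plate dilutions of all four strains and a nontargeting control on 0, 0.1, 0.2 and 1% xylose.

1. If the control also stops growing, Cas9 itself is probably toxic, so stay with pulses.

2. If higher xylose kills only the targeting strains, that is the selection you want. Plate uninduced cells directly on a dose giving at least 100-fold killing, and screen 24 survivors per guide. Skip the two-day induction, which lets escapers take over.

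3. If the three guides kill poorly even at 1% and give nothing after a pulse, they are weak in cells, which cutting naked DNA won't reveal. Replace them, preferably with guides near a deletion end, where the break is closer to a donor arm.

If you only need this deletion, 12% is plenty. Restreak a positive from the working guide, confirm the junction and loss of an internal fragment, and cure the plasmid.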